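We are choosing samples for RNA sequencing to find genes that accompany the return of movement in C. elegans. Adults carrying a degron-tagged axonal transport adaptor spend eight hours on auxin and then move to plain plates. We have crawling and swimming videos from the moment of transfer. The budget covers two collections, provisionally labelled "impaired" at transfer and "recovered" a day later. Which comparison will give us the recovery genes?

Those labels need checking, because of how a behavioural defect arises.

Let auxin start at time zero and protein become insufficient at time a. A behaviour continues for a further delay d, possibly on cargo already delivered, although that explanation is untested. Its onset is therefore t = a + d, which varies with behaviour and life stage.

After a pulse of length P, protein remains insufficient for another R hours, possibly days. Depletion lasts P + R − a, which exceeds d whenever P + R > t. Hence, if

P < t < P + R,

the behaviour can look normal at transfer and fail afterwards, even while another improves. Your "recovered" RNA could capture a developing defect.

This model is only a guide, since behaviours may need different amounts of protein. Measure t for each under continuous auxin over about 1 to 24 hours, staggering starts to match ages. Estimate R by following protein after your pulse. Score both behaviours against age-matched controls at transfer and 24 and 48 hours later. Then choose collections that bracket a named behaviour's improvement, recording what the other is doing.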